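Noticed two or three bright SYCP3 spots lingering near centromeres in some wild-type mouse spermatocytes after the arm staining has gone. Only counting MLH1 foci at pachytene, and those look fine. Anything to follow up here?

No, that sounds normal. SYCP3 leaves the chromosome arms as spermatocytes pass from diplotene to metaphase I, but persists at centromeres, and a few bright aggregates can linger through the divisions. Those cells are past the stage you're scoring, so the spots have no bearing on your MLH1 counts.

Carry on selecting pachytene nuclei with 19 fully synapsed autosomal bivalents, continuous SYCP3 and a recognizable XY pair. Expect roughly 22 to 25 autosomal MLH1 foci, depending on strain, with at least one on nearly every bivalent. Stick to mid and late pachytene, since earlier cells will pull the average down. If staging is ever ambiguous, H1t staining helps because it appears from mid pachytene onward.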